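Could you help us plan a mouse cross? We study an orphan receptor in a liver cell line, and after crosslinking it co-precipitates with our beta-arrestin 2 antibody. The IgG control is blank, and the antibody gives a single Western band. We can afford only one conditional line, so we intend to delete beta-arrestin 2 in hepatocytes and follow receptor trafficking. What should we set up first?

A receptor band like yours arises when the beads collect any protein carrying that receptor. That could include beta-arrestin 1, since a single band on a denaturing gel does not guarantee selectivity in lysate. Blank IgG leaves this possibility open, and you could breed the wrong mouse.

Start by knocking out beta-arrestin 2 in your cell line. Process parental and knockout cells identically, including crosslinking. Blot their input, IgG and antibody lanes for the receptor and each arrestin, using selective antibodies on separate membranes. Look for beta-arrestin 1 even if the lysate seems negative, as precipitation enriches it. Also check whether deletion raises its abundance, which would inflate cross-capture.

If the knockout retains receptor and beta-arrestin 1 but neither precipitates, your signal depends on beta-arrestin 2 and the cross is reasonable. If both still precipitate above IgG, either arrestin could be involved. In that case, compare tagged arrestins at matched levels, and blot a receptor pulldown for both, before buying animals.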